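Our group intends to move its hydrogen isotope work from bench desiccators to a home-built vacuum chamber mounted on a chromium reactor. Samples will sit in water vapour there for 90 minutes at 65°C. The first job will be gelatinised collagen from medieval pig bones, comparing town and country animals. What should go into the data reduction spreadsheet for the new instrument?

Replace any fixed exchangeable fraction with a measured one. In evacuated autosamplers, two hours at 60°C gives roughly 6% for archaeological bone gelatin, so inheriting 20% risks substantial bias. Findings vary among labs, and your chamber needs its own check.

Start by exposing duplicate portions to waters 1000‰ apart, excluding air afterwards. Compute f = Δδportions / (α × Δδwaters), where Δδ means heavy minus light and α is your chosen fractionation factor. Then have the spreadsheet correct every pig individually as [δmeasured − f(α(δwater + 1000) − 1000)] / (1 − f).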